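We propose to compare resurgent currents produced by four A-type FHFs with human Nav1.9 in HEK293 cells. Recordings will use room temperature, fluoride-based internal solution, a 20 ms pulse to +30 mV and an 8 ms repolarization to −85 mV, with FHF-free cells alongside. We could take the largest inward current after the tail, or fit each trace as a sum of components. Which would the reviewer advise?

A simple maximum accepts current from any source, and such totals mislead when something besides the target adds to them. Surface sulfur, for example, overstates thiol grafting to a thin chitosan film when thiol also binds the gold beneath. Nav1.9 does have a second source, an FHF-independent current, probably window current, which can pass for resurgence during long steps.

However, that current takes tens of milliseconds to build, and your repolarization lasts eight. Resurgence peaks at about 2 ms, so the step captures it and finishes before the slow component develops. Fitting would add parameters for little gain.

Use the maximum. Once control tails have largely decayed, at about 4 ms, take the largest leak-subtracted inward current and express it as a percentage of the peak transient current near −30 mV.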